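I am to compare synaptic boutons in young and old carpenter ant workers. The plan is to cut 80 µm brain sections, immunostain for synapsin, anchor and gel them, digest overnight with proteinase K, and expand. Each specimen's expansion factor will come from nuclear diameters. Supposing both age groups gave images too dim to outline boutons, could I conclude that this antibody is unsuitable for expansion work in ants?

I would be judging what survives a rough treatment without ever probing for it afterwards. Things that are physically held in place often last better than expected. The exon junction complex, a protein assembly clamped around spliced RNA, stays on through a detergent wash that removes looser proteins, and can still be used to fish the RNA out.

My proteins are held by links to a gel, and face an enzyme, so the resemblance only gives me a suspicion. Still, dim images would tell me that little dye remains per volume. They wouldn't tell me that binding sites are gone, and I might abandon a usable antibody.

So I couldn't draw that conclusion yet. In honeybee, repeating the antibody incubations after overnight digestion can give much better signal, possibly through surviving epitopes or leftover pieces of primary. I'll wash my gels in PBS, repeat the primary exactly as before, wash, add secondary at 1:250 for two days at 4 °C, and only then expand. Once-stained and no-primary gels from the same brain should show whether ants benefit too.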